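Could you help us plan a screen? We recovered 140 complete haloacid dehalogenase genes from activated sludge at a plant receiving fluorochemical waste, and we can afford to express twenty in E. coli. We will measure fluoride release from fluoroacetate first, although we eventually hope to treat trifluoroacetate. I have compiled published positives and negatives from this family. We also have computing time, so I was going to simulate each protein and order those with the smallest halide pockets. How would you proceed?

Save the computing time. Pocket size in simulations does not reliably distinguish defluorinators, and your cutoff could throw away active enzymes. Picking a branch of the tree will not rescue the screen. Residues far from the substrate, including the C-terminal tail, help set specificity, so use the whole protein.

1. Align your published enzymes and sludge candidates with a structure-aware tool. Do not trim the ends. Remove invariant columns and one-hot encode the remainder.
2. Fit a random forest of 1,000 trees to the published labels, tuning it by cross-validation.
3. Evaluate it on whole clusters excluded from training, because close relatives flatter accuracy. Compare it with nearest-homolog prediction, and choose for diversity if neither works.
4. Give roughly sixteen slots to dissimilar high scorers, preferably above 0.8. Spend the rest on lower scores, since the approach has little validation and these will help you check it.
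5. Run chloroacetate alongside fluoroacetate to recognize inactive preparations. Confirm hits using purified protein and ion chromatography, then retrain.

The ranking mainly concerns fluoroacetate. Do not expect it to find enzymes that cleave trifluoroacetate, which you must assay directly.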